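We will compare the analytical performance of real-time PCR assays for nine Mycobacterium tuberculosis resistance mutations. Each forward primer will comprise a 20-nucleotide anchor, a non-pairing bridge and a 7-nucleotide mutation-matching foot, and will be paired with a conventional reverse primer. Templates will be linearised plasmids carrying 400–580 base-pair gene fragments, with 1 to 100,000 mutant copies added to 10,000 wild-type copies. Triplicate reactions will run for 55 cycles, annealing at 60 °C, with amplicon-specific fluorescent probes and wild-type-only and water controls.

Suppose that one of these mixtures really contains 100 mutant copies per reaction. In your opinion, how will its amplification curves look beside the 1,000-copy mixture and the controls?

Anchor, bridge and foot primers were developed largely for rare mutations in human DNA. They rely on the anchor finding its site and on a foot so weakly bound that one mismatch almost abolishes extension. M. tuberculosis DNA, at about 65% GC, could stabilise a mismatched foot and permit more wild-type priming. To obscure 100 mutant copies, however, 10,000 wild-type copies would have to prime at approaching 1% of the mutant rate. A seven-base foot behind an unpaired bubble should generally discriminate considerably better, although the margin will differ among the nine mutations. Linearised templates should also denature readily despite their GC content.

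Plasmids lack the competing sites of a whole genome, which might flatter the assay. Yet a false signal requires anchor binding, foot extension, a suitably placed reverse primer and a matching probe site, an unlikely combination elsewhere in a 4.4-megabase genome. The most serious competitor, the wild-type allele, is already present. Genomic DNA matters for later clinical validation, but does not change this comparison.

Initial priming on the plasmid is inefficient, which delays the curves. Once copied, however, the amplicon matches the whole primer, including the bridge, and amplifies normally. That delay should be similar at both inputs, and 100 copies are enough to keep sampling scatter modest.

The 100-copy mixture should therefore give clear sigmoidal curves, roughly parallel to those of the 1,000-copy mixture and about 3.3 to 4 cycles later, with similar or slightly lower plateaus. Wild-type-only reactions should stay flat or rise distinctly later, by several cycles or more, and water controls should remain flat. Late wild-type signal within 55 cycles may complicate calls at one to ten copies, but 100 copies should be clearly distinguishable.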